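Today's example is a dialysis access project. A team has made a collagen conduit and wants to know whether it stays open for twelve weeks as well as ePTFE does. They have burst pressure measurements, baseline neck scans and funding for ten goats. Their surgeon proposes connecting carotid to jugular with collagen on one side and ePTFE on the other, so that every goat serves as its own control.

Before you admire the pairing, ask how blood will leave the head. Either material can provoke narrowing near the venous anastomosis. Graft both sides, and within about four weeks both jugulars may be stenosed. If collaterals cannot cope, the brain swells and you lose the goat.

So give each animal one graft and leave the other jugular alone. Randomize five goats to each material, and randomize the side too. That buys a feasibility study, and comparing patency will take more animals.

Scan the graft and both veins weekly. When both veins narrow, think of the brain first. Call the veterinarian promptly and check more often, however lively the goat and however good the flow. Head swelling, dullness, head pressing, ataxia, blindness or seizures make it an emergency.

Keeping a vein in reserve is a reasoned precaution, and the grafted vein can still narrow. The evidence is thin and laboratories differ, so check it in your own animals by tracking vein diameters past the first month and examining the brain after any early death.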